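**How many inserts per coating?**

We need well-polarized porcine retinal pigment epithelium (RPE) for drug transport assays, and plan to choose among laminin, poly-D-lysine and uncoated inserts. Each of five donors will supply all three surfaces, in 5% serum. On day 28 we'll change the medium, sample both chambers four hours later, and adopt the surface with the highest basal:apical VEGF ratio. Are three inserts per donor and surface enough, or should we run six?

**Best answer**

The usual worry is that differences between pigs will pass for differences between surfaces, but you've covered that by putting every donor on all three.

Before counting inserts, notice that the thing you're varying sits between the source of your signal and one of the places you sample. In any such arrangement, a treatment may change how much signal arrives without changing how much was sent. An early sample can also miss a difference that builds slowly. Replication removes neither error.

Here, basally secreted VEGF has to cross the coating, which may retain some, and the normal basal excess may depend on slow clearance from the apical side. Both explanations are untested, but the effect is known in porcine RPE: at four hours, polarized cells can give a flat ratio on laminin and a reversed one on poly-D-lysine. Six inserts could just make you more confident in wrongly rejecting the coatings.

Plan your replicates around the location of a membrane marker, and keep VEGF as supporting evidence. Fix the membranes in 4% paraformaldehyde for 30 minutes, cryoprotect in sucrose, cut 10 µm frozen cross-sections and stain bestrophin-1 (BEST1). Divide basolateral fluorescence per unit signal area by the apical equivalent, so that values above one mean correct polarity. Three inserts is a reasonable start. Average them within each donor, then rank surfaces by the mean across donors. If the gaps fall within donor variation, call a tie and choose on resistance, morphology and culture success.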